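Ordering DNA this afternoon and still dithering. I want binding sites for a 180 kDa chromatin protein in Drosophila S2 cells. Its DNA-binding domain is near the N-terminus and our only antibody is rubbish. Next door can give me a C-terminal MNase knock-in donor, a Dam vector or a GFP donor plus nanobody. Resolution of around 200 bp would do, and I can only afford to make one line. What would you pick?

I'd take the GFP donor and map the protein by CUT&RUN. That should comfortably meet your 200 bp requirement, keeps expression under the native promoter, and gives your one line several chances to work. You can sort tagged cells, check nuclear localization, and fall back on anti-GFP ChIP.

Ask next door whether the nanobody is fused to MNase. If so, use it directly. Otherwise, order a good rabbit anti-GFP antibody and pAG-MNase, because you can't rely on protein A/G binding a bare nanobody.

Tag the C-terminus through a flexible linker of 10 to 15 residues, keeping GFP away from the DNA-binding domain, unless that end has a known function or differs between your isoforms. Distance from the DNA-binding domain is unlikely to matter at your resolution. Today, order two guides cutting near the stop codon, homology arms to suit the donor (typically 500 to 1,000 bp for a plasmid), and junction primers. Make sure the edit destroys the guide sites, and check against your own cells' sequence if you have it. S2 cells are aneuploid, so expect some untagged copies, which is fine for mapping.

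Start with 500,000 to a million cells, digest for 30 minutes on ice, and run untagged parental cells alongside. If the signal is weak, try 0.1% formaldehyde for two minutes before moving to ChIP.

The direct MNase fusion would be attractive for fine cleavage patterns or digestion time courses, but leaves you fewer options if it cuts poorly. Dam is useful for transient contacts and broad domains, but GATC spacing and methylation spreading make 200 bp unrealistic.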